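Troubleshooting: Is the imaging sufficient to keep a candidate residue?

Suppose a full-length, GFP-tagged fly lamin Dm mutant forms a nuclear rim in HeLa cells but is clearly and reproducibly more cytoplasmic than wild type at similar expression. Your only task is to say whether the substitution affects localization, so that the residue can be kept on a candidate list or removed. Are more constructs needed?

No further constructs are needed. Versions with a disabled CaaX farnesylation motif matter when a mutant seems normal, or when you need the full extent of its defect. In human cells, the intact motif can hide much of a fly lamin mutant's failure to accumulate in the nucleus. Here the difference is already clear in the intact protein, and any masking would only make it look smaller. That settles your yes-or-no question. Report the increased cytoplasmic signal relative to wild type and keep the residue on the list.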